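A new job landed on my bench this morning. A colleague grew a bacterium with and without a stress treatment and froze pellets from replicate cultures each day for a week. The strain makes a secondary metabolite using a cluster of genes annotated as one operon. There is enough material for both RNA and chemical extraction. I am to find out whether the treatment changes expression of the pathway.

Most people would start by running qPCR on one core synthesis gene. But genes sharing an operon can fall, rise or stay level under the same stress, so my answer could depend on which I happened to pick. I will therefore assay every gene on every day, normalize to reference genes, and plot each treated-to-control change with its confidence interval beside metabolite per cell. I won't average the genes, because opposite responses would cancel. If they agree, I can speak about the pathway. Otherwise I will report them individually, and a flat result will apply only to the gene that gave it.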